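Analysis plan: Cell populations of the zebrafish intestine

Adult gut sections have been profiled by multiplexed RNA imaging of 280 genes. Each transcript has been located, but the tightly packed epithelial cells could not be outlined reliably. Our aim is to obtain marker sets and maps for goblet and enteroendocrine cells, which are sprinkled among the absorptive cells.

Signatures will come from independent component analysis of binned, sctransform-normalized counts. This tolerates mixed bins, whereas sparse, cell-sized bins risk splitting a signature into individual genes.

For six widths between 10 and 90 µm, we will fit 100 components and calculate z = (loading − mean)/SD within each. Genes reaching |z| ≥ 3 count as contributors. We will plot the share of single-contributor components against width and work well clear of its steep climb, keeping intestinal folds distinguishable. Our starting guess of 40 µm is borrowed from mouse brain, so this plot will decide.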